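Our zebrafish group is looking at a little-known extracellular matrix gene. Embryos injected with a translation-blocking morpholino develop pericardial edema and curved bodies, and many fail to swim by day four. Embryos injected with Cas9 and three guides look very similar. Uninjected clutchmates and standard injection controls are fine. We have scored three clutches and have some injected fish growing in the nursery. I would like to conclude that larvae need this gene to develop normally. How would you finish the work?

Breed stable null mutants from those nursery fish before drawing that conclusion. Edema, curvature and poor swimming are common responses to many injuries. Morpholino toxicity and unintended effects of cutting could therefore look alike, even though your standard controls are healthy.

Outcross founders and sequence two independent alleles that remove essential coding sequence and shift the frame. Cross carriers of the two alleles, raise the embryos under your original conditions, and score them blind before genotyping. Include dead and immobile larvae, and check for the expected quarter of trans-heterozygotes.

If those larvae show the defects, claim a requirement, ideally with rescue. If they look normal, examine nulls from null mothers too, since maternal product can mask an early role.

Should those also be normal, inject each reagent separately into null and wild-type embryos at matched doses. Genetic compensation predicts that nulls will be spared. Defects that persist without a functional target are artifacts. A verdict on the morpholino does not settle the guides, so report each test separately.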